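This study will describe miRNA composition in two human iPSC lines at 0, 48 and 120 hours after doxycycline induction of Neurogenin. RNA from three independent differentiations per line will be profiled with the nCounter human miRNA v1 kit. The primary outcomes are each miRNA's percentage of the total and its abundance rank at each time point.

Because limited evidence indicates that v1 can miss dominant miR-124, validating only high counts is insufficient. We will assay reserved RNA by qPCR for miR-124, other expected miRNAs reading near background, and at least two anchors quantifiable on both platforms.

After confirming that anchor fold changes agree between platforms, we will estimate missed targets per sample as normalized anchor counts × 2^(anchor Cq − target Cq). The mean across anchors will replace each failed reading, and all totals, percentages and ranks will be recomputed. Estimates will be labeled approximate and qPCR-derived, with each anchor's result also reported.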